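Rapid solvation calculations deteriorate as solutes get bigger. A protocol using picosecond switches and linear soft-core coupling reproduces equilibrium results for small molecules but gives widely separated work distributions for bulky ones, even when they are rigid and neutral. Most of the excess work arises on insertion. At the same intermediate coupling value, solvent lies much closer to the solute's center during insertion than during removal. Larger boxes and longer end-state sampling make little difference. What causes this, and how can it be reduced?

The likeliest cause is solvent becoming trapped inside the solute as it appears. Uniform soft-core coupling raises the repulsion across the whole molecular volume at once. The softened potential is nearly flat at short range, and forces from surrounding atoms largely cancel, so interior solvent gets little outward push. It is still there when the cores harden, which costs a great deal of work. Removal starts from an empty cavity, hence the different solvent positions. Small solutes have hardly any interior, and neither bigger boxes nor longer end-state sampling can fix a lag created during the switch.

I would keep the soft cores and use enveloping distribution sampling (EDS) coupling with negative s:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

This pulls ΔU = U_B − U_A toward a moving offset E, so lingering solvent triggers stronger coupling and the cavity opens earlier. Measure ΔU's mean μ and standard deviation σ in both end states, checking that singular overlaps don't dominate. Set E = (1−λ)μ_A + λμ_B and tune s from −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Count the changing offset in the work, and add μ_B to the A-to-B estimate.

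Alternatively, grow the excluded volume from the center outward. Expand the solute's sites and radii from a shrunken copy or, usually easier, grow an auxiliary repulsive cavity, couple the solute inside it, and then remove it. Use a sphere for compact molecules and an ellipsoid for flat or long ones, with a nonzero outward force throughout the interior. Turn charges on last, reverse the same path for removal, and count the work from every changing parameter. With identical end states, the free energy is unchanged.

The gain varies, so take one bulky solute and run about 50 switches each way on the old and new paths at equal duration, starting around 20 ps. Plot accumulated work and the number of interior solvent molecules against coupling. The old path's worst insertions should contain the most trapped solvent, and the new path should clear it earlier. Once the distributions overlap, compare the Bennett acceptance ratio estimate with equilibrium windows.

If you cannot change the code, separate sterics from charges, slow the schedule just before the insertion work rises, and try 100 to 500 ps switches. Solvent needs time to move on any path, so for the largest solutes, 20 or so equilibrium windows may be cheaper.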